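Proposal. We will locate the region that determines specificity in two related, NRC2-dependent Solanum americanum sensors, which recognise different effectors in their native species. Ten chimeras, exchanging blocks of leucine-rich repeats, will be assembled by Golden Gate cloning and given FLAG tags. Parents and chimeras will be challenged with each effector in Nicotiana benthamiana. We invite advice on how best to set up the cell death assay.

Review. Besides the junctions that you are engineering, there is another, between one species' receptor and a second species' downstream pathway. Parts that have not been selected to coexist may signal continuously, and the fault is easily blamed on whichever part was modified. Here, a construct that sets off N. benthamiana's NRC helpers would kill with both effectors. You might report broadened specificity, or discard an informative chimera as badly folded.

Even an unmodified foreign sensor can activate these helpers without an effector, and a gentler promoter may fail to cure it. Please begin by expressing all twelve constructs alone in wild-type and nrc2/3/4 leaves. If any kill only the wild type, adopt the knockout for the series, since supplementing wild type would not remove its helpers.

Clone S. americanum NRC2 under 35S, establish that it works with a known compatible pair, and test it alone and with each construct. A chimera that still kills may be intrinsically autoactive, and cannot be scored with that helper. For the quiet combinations, co-deliver sensor, helper and effector at a starting OD600 of 0.2, and score on day three against the same mixture lacking effector.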